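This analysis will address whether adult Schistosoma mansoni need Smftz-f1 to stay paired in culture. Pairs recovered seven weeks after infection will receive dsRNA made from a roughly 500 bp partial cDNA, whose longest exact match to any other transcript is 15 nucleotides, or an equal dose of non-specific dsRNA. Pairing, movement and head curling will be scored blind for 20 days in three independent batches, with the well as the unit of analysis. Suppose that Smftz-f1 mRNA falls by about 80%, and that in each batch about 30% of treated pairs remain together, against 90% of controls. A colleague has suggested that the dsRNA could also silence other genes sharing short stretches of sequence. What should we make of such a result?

Long dsRNA is cut into small RNAs of roughly 21 nucleotides, and efficient cleavage of a transcript generally requires near-complete pairing along one of them. A longest exact match of 15 nucleotides makes this unlikely for any other gene. Weaker repression through short seed matches remains possible, but a 500 bp fragment yields many different small RNAs, each a small share of the pool. They all act on Smftz-f1, whereas their incidental matches are scattered across transcripts. To explain a fall in pairing from 90% to 30%, one of these diluted, weak interactions would have to suppress an essential gene substantially. That is much less likely than an effect of the measured 80% knockdown. A second, non-overlapping dsRNA would add confirmation, but the interpretation need not wait for it.

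Separation could also reflect deterioration during 20 days in culture. However, controls experience the same conditions and dsRNA load, and 90% remain paired, so neither explains the difference. Knockdown itself might impair movement or general condition and thereby separate the worms. This would affect the explanation of the requirement without removing it, and the timing of movement changes and head curling will help to show whether separation comes first.

The result would therefore be good evidence that adult S. mansoni need normal Smftz-f1 expression to stay paired in culture, with off-target silencing an unlikely explanation. It would not establish that the gene controls pairing specifically, or in which sex it acts.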